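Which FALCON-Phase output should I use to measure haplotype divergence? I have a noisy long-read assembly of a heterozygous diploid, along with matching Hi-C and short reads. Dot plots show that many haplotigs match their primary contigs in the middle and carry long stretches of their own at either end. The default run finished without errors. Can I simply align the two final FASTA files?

Those unmatched ends are the warning sign. Default placement discards them, which can erase tens of megabases of the divergence you want to measure. Fix the script that generates placements: give each placed haplotig a start of zero and an end equal to its length, while preserving its aligned position on the primary. Rerun from there. Compare Merqury spectra for the input and the combined phases, expecting scarcely any extra missing k-mers at heterozygous depth. Then align the unzip-style haplotigs to the phased primary. Pseudohaplotypes share copied sequence and would understate divergence.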